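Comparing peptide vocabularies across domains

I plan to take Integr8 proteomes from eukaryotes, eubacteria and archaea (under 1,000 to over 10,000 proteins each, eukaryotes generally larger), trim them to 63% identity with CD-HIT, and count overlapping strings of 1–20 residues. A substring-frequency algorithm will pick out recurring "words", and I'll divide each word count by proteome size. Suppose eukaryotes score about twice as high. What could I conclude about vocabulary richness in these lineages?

You could conclude that the eukaryotic proteomes yield more words per unit of size under this algorithm, but not that their lineages have intrinsically richer vocabularies. Dataset size alone could plausibly produce a twofold difference.

Dividing by size corrects for it only if word count rises in direct proportion to the amount of sequence. A word has to recur to be detected, and the number of opportunities for a match rises roughly with the square of the residue count. For strings that are still sparsely sampled, doubling the sequence can give about four times as many repeats, which is twice as many after your division. Very short strings behave in the opposite way, because the possibilities are soon exhausted. The net result depends on which word lengths dominate, and there is no reason for the two effects to cancel.

Your proteomes span more than a tenfold range, with eukaryotes concentrated at the large end, so this effect is tied to the very grouping you want to compare. If size means number of proteins, there is a further bias, since eukaryotic proteins are longer on average and each contributes more strings. CD-HIT removes close duplicates but does not equalise the amount of sequence.

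To separate size from lineage, repeatedly draw whole proteins from each trimmed proteome until you reach the same total number of residues, and rerun word detection on each draw. Do this at several sizes and plot the yield for each word length. Run shuffled versions of the same samples to estimate chance recurrence, and compare small eukaryotic proteomes directly with large bacterial ones where their sizes overlap.

If eukaryotes still show a greater excess over shuffled sequence at matched size, you have evidence for a lineage difference in recurring peptides. If the curves coincide, the original gap reflected how much sequence you searched.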